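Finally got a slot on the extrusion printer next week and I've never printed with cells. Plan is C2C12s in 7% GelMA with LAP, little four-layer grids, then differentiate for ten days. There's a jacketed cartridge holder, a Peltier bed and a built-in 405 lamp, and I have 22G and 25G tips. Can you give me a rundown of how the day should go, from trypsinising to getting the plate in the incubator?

Prepare the ink before trypsinising: dissolve GelMA with 0.25% LAP, filter warm, and keep it dark at 37 °C. Harvest below 70% confluence, pellet, and resuspend in ink at 5 to 10 million cells/mL.

Load without bubbles and hold at 20 to 22 °C for 15 to 20 minutes, with the bed at 10 to 15 °C. Start with the 22G, 5 mm/s and 0.3 mm layers, raising pressure until filaments run continuously. Cool a degree if it drips, and warm if lumpy. Give each grid the same time on the cold bed, since chilling before curing can stiffen the final gel.

Cure for 30 to 60 seconds at about 10 mW/cm², add warm growth medium and incubate, ideally within an hour of harvest. Switch to 2% horse serum once cells are spread and crowded.

Rehearse with cell-free ink beforehand, since finding the temperature takes longest.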